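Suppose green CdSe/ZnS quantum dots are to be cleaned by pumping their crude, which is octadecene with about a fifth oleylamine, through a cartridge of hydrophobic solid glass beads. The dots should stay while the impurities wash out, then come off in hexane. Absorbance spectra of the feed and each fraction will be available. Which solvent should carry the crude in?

Most people would try ethanol, because it precipitates dots for spinning. But a pellet only has to sink, whereas a cartridge must hold dots against flow. By eye, ethanol's agglomerates don't stick to flat slides, and their retention in columns is unsettled. Methanol leaves the oil as a separate phase, and dots loaded with it stay on silanized beads. Since dilution-corrected first-exciton absorbance times volume tracks the amount of dots, that quantity in waste over feed gives the loss. Confirm capture this way on a small column, then load with methanol and save ethanol for the second wash.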